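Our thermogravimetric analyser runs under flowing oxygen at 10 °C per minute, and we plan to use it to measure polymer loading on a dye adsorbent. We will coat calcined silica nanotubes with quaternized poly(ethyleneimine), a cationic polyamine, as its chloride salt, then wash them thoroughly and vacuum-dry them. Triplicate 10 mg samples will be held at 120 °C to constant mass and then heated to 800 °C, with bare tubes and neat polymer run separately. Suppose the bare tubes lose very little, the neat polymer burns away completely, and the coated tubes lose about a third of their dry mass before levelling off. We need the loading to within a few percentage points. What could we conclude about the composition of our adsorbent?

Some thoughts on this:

A 10 mg sample losing a third of its dry mass gives a signal of about 3.3 mg. Balance drift and buoyancy typically amount to tens of micrograms, or a few tenths of a percentage point, so the question is whether anything besides polymer could add or conceal roughly 0.3 mg.

Water is one candidate, since quaternary ammonium chlorides are hygroscopic. However, the reference mass is taken inside the instrument after drying to constancy at 120 °C. Even if the polymer retained 3% water, that would be 0.1 mg, or one point. The silica can also release water as its silanols condense, but the bare tubes lose very little. If aqueous coating restored two hydroxyls per square nanometre on a surface of, say, 300 m²/g, that would yield about 9 mg of water per gram of silica, or 0.6 points in the composite.

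Incomplete combustion would bias the result the other way, because silica might shelter some char. Yet the neat polymer burns away, the coated tubes reach a plateau, and the ramp spends half an hour above 500 °C in oxygen. Even 2% of the polymer surviving would conceal less than one point.

Chloride makes up roughly a quarter to a third of the polymer salt, so its fate deserves a check. It leaves as methyl chloride and hydrogen chloride and is counted with the polymer. Retaining it as ash would require metal cations, and 0.3 mg of sodium chloride would be about 3% of the sample, which is implausible after thorough washing. That washing also removes loose polymer. These errors are all around a point or less, and they partly oppose one another.

The adsorbent can be read, with good confidence, as about one third quaternized polymer, including its counterions, and two thirds silica by dry mass, or roughly 0.5 g of polymer per gram of silica. The measurement should meet the required accuracy and can go ahead as planned.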